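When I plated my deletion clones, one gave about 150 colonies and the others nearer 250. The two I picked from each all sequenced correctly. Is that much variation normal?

Yes, that's entirely normal. A difference of less than twofold between transformations is routine, and small differences in DNA amount, ligation or assembly efficiency, competent cell handling and spreading easily account for it. Colony number mostly reflects how that particular reaction went, and 150 versus 250 tells you nothing useful about the deletion itself.

The sequencing is the result that matters, and with two out of two correct for every construct, there is no reason to repeat anything or pick more colonies. Provided the reads cover the deletion junction and the coding sequence that went through PCR, you're ready to go on.

Choose one verified clone per construct, make a glycerol stock in about 15 to 25% glycerol at -80°C, and keep the second as a backup. Grow your working prep from that same clone, and give the preps a quick diagnostic digest side by side, since tubes in a deletion series are easy to swap.

In future rounds, I'd only look into a construct that repeatedly gave around tenfold fewer colonies than the others, especially if they were tiny or carried rearrangements.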